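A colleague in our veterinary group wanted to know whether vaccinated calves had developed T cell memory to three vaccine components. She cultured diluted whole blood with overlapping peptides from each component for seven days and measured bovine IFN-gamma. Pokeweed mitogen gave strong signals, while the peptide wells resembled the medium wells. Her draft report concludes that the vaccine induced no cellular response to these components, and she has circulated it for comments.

Review: These cultures cannot support that conclusion yet. Short peptides are probably degraded in whole blood before they can sustain a week of T cell expansion, so immune calves might give exactly this result. The mitogen shows that the cells could respond, but says nothing about how long the antigen lasted.

The concern comes from limited human work, with inconsistent findings between labs, and needs checking in cattle. She should take an antigen known to be recognized and test it as peptides and as protein, overnight and for seven days, in sensitized and naive calves. Peptide reactivity found only overnight would implicate the format. Protein reactivity in naive calves would suggest contamination or cross-reactivity.

For the week-long repeat, she should use recombinant components, starting at 5 µg/mL in 1:10 blood and keeping endotoxin below about 0.1 EU/mL. Known and irrelevant proteins, produced the same way, belong alongside her existing controls. Her peptides remain suitable for an overnight test, although that emphasizes effector cells. Simply adding more peptide has not been shown to help.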